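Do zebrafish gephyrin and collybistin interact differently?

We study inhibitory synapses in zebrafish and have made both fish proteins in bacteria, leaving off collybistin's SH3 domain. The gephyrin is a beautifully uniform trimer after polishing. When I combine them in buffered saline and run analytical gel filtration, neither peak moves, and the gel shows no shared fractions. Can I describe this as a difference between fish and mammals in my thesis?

Unshifted peaks also come from mammalian proteins prepared this way, because bare gephyrin trimers do not retain even SH3-deleted collybistin through a column. Look earlier in your preparative run for higher oligomers, around 1.2 MDa, and keep them. Try that pool and your trimers, each with and without detergent-solubilized Folch fraction I brain lipids. Normally either change yields a void complex, apparently over 5 MDa, and both together yield most. Fish proteins may differ, so include a mammalian pair, plus single proteins with the same micelles, before claiming a species effect.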